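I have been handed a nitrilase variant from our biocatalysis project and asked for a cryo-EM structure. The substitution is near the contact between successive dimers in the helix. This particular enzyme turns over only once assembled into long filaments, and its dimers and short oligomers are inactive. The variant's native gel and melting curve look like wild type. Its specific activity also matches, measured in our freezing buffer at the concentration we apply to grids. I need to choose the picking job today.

Can I trust the activity here? I would distrust it if free dimers could do the chemistry, because an interface variant could then assay normally with hardly any filaments. In that case, particularly with a lowered melting temperature, I would begin by picking dimers.

But this enzyme has to polymerize to work. Full activity in the freezing buffer, at the freezing concentration, is therefore good evidence of filaments. I will set up ordinary filament tracing, look over the first micrographs as always, and continue through segment classification to helical refinement.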